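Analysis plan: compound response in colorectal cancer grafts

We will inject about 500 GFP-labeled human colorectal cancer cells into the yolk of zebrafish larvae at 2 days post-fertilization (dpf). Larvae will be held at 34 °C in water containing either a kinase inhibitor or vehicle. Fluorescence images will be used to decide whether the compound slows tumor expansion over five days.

The standard analysis compares final tumor sizes, but it assumes that controls grow. Yolk grafts may enlarge, stall, or shrink, even when the line thrives elsewhere. Growth can also reverse. B16 mouse melanoma at 31 °C can roughly double, then collapse at 5 to 6 dpf. Dexamethasone prevents that collapse, which suggests host immunity. Findings vary among laboratories, so we will establish our own curve.

1. We will pilot yolk and perivitelline injections with matched cells and temperature, image daily, and select a site where controls grow.
2. Burden, B, will be projected area × mean intensity, summed over all deposits and checked for proportionality to injected cell number.
3. If the pilot peaks, we will fix that day in advance and compare arms on growth, B(peak)/B(0), and persistence, B(final)/B(peak). Otherwise, we will use B(final)/B(0).
4. Any fall in controls will prompt a comparison of tolerated dexamethasone with vehicle.

If controls grow at neither site, we will not interpret smaller grafts as evidence of slower expansion.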